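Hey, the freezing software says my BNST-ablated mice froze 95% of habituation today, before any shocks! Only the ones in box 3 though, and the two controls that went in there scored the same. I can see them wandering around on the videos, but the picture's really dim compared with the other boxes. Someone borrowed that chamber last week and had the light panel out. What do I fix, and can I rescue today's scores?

The lighting in box 3 is almost certainly the problem, and you can probably rescue the scores. Freezing software counts pixel changes between frames, so in a dim picture a walking mouse can fall below the motion threshold. The controls scoring the same points to the box too.

Before running any more mice, work through these in order:

- Check that the light panel is plugged in, seated correctly and set like the others. If there are separate visible and infrared lights, check both, since many systems image in infrared.
- If it's still dim, compare the camera's exposure, gain, aperture and filter with a good box, and check for an obstructed lens. Swapping in a working panel will quickly show whether the panel is faulty.
- Check that the borrower didn't change the motion threshold, minimum freeze duration or detection region, then recalibrate with the chamber empty.
- Record a spare mouse for a few minutes and compare the score with a stopwatch. An unshocked mouse should barely freeze, while the empty box should read close to 100%.

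For today's data, back up the original videos and reanalyze box 3 with a lower threshold, set just above the noise in an equally dim empty recording. Make that recording before fixing the light. Validate against blind hand scoring, including clips with real freezing if you have them, because too low a threshold will miss it. If agreement is poor, hand-score by judging every five seconds whether the mouse is motionless apart from breathing. Score some videos from the other boxes the same way to confirm that the methods are comparable.

I wouldn't repeat habituation, since extra context exposure can change conditioning. Do note the fault, because if the visible light was dim, those mice experienced a different context. If they haven't been shocked yet, fix it first. If they have, test them under the lighting they were trained in and hand-score. Also check the shock grid connection and output, since the chamber has been apart.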